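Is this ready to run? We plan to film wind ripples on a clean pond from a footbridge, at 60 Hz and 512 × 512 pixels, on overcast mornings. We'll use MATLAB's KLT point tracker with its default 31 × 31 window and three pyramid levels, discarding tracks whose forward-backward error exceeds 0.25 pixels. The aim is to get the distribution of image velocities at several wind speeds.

Consider what the tracker has to recognise: a small piece of a pattern that repeats across the picture and never holds its shape.

In such a scene, the original piece may resemble its former self less than a neighbour does by the next frame. That is probably why tracks make large false jumps, with the coarse pyramid levels putting even distant candidates within reach.

A clean pond offers only ripples, each much like the next. Any hop between them that survived your error check would enter your histogram as a burst of speed, making it too wide and too heavy in the tails, and you might credit the wind. Meanwhile, your 0.25-pixel limit can throw away most water trajectories.

Change the settings before you run. Although a deforming surface tempts people to shrink the window, make it about four times wider so that it pools many ripples. Use one level to keep the search close, and relax the limit:

```matlab
tracker = vision.PointTracker('NumPyramidLevels', 1, ...
    'BlockSize', [129 129], 'MaxBidirectionalError', 8);
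```

These values are a roughly tuned starting point. On a short clip, compare widths of 31, 65 and 129, overlaying the tracks, looking for isolated velocity spikes and counting survivors. Go below 129 only if jumps stay equally rare.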